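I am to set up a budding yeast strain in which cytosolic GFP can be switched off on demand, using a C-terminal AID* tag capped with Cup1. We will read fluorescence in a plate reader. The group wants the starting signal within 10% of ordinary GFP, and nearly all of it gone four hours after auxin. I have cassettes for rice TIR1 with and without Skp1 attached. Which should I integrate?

There are two requirements, and the starting signal is the one that separates the receptors. Plain TIR1 lowers this kind of reporter by about 30% with no auxin present, well outside our allowance. I would never see that if I scaled each curve to its own first reading.

The Skp1 fusion preserves the level, but I must not expect extra speed from it. It is actually slower, taking about three hours for near-complete cytosolic depletion against about two. That still fits within four.

Since constructs vary, I will check ours in strains with no receptor, plain TIR1 and the fusion, expressing the receptors from the ACS2 promoter. A strain with untagged GFP goes alongside. Before treatment, I will compare growth and fluorescence per cell. Untagged versus receptor-free gives the tag's effect, and a bad result there means trying another tag or terminus. Further loss with a receptor gives the leak. Then every glucose culture gets 1 mM NAA in early log phase, and I will read through four hours.

Unless plain TIR1 turns out to stay within our allowance, I will use the fusion, once it has passed both requirements.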